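In a cell line that lacks your protein but expresses a paralog, overexpressed wild-type protein can be toxic and mask a variant's toxic gain of function. The usual comparison then shows both constructs killing cells, and a harmful variant may be dismissed. A line that lacks a protein need not lack its function, and a toxic wild-type control cannot show that a variant is benign.

In HeLa cells, which have almost no JIP3, both wild-type and R578C JIP3 cause apoptosis when transiently overexpressed. Wild-type toxicity depends on the paralog JIP4: knocking it down reduces or removes that toxicity, while the variant stays toxic. Excess combined activity of the two paralogs is a possible explanation. Alternatively, the variant may be a stronger version of the same toxic activity, with knockdown bringing only wild type below the threshold for death.

This selective rescue shouldn't be assumed for other paralog pairs, particularly ones that do not associate as these do, or at lower expression. Elsewhere, knockdown could do nothing, rescue both constructs or kill cells that now lack both proteins. By default, blot your host for paralogs and include empty vector alongside wild type.

If wild type is toxic and a paralog is present, compare vector, wild type and variant under both control and paralog siRNA. This can separate the constructs, at the cost of an extra transfection and twice the conditions. For the system above, seed cells at 70% confluence and transfect 7.5 nM siRNA with RNAiMAX the next day. After 24 hours, transfect 1 µg/mL plasmid with Lipofectamine 2000, leave it overnight, and allow 24 hours of recovery. Measure viability and caspase-3/7 activity relative to empty vector given the same siRNA, and blot to confirm knockdown and matched construct expression.

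For another protein, also try two lower plasmid doses, and use one if it separates the constructs at matched expression. Whether this works as well as knockdown isn't established.

A workable confirmation at endogenous expression is to compare patient-derived cells with corrected controls, then test whether lowering the protein with antisense oligonucleotides rescues them.

The plain comparison is enough when wild type resembles vector and the variant is clearly toxic at matched expression. Paralog knockdown is also unnecessary when no relevant paralog is expressed, or when patient cells already differ from corrected controls.

If knockdown relieves only wild-type toxicity with construct expression matched across all conditions, confirm with a second siRNA, keep the knockdown in your assay, and treat the result as support for a toxic gain of function. If both constructs respond alike or vector-only cells sicken, move to inducible or endogenous expression before classifying the variant.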